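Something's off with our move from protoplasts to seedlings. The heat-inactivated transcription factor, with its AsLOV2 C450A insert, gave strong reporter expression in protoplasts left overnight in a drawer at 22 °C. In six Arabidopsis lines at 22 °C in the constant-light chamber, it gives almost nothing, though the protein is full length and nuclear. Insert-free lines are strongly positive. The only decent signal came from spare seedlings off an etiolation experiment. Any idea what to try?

Try darkness or red light, because your chamber is probably switching the factor off. C450A still binds flavin, and hours of even modest blue light can trigger it, probably through photoreduction, or cause oxidative damage. That needs confirming in plants, but both your good results came from dark material.

Split light-grown siblings between white light, darkness and red light at 22 °C for 24 to 48 hours, alongside insert-free lines. Measure reporter mRNA, harvesting under dim green light. Recovery in both red and darkness implicates blue light, so you could grow and run your heat shifts under red LEDs or an amber filter.

If only darkness works, check plate temperature, since lamps can warm plates past the setpoint, and try 18 °C. If you need white light, test the helix-stabilizing pair G528A/N538E, Q513 substitutions or a flavin-free variant, rechecking both the light and heat responses in protoplasts.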